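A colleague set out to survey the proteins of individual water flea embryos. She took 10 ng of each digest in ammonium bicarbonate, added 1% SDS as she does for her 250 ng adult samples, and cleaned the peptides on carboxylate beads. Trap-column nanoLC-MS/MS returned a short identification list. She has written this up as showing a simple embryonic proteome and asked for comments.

Short lists like this arise when leftover SDS broadens peptide peaks. Bead clean-up copes with 5% at 250 ng, yet at 10 ng, 1% sacrifices roughly three quarters of identifications. Her conclusion is therefore premature.

She should repeat the preparation with polyethylene glycol (PEG) as the carrier, which can more than make up for clean-up losses. Before the beads, each 14.25 µL digest needs 0.75 µL of a 2% stock containing PEG 200, 400, 600, 3000, 4000 and 8000 equally. Evidence beyond plants is lacking, so she should verify recovery against unprocessed clean digest.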